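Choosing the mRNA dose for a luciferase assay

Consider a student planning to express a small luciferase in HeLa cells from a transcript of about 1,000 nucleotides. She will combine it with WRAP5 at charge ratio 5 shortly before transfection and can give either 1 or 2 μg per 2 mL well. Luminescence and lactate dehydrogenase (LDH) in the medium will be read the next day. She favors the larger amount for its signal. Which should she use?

LDH enters the medium when membranes are damaged, and this can accompany good expression. Fresh particles at 2 μg release about 20% or more, reaching the toxicity threshold, whereas 1 μg is nontoxic. Particles stored mixed at 4 °C for 30 or 90 days release very little at 2 μg and still express, though they have no proven advantage over the smaller dose. Storage is justified when, on one plate, fresh 2 μg is toxic and aged particles are both nontoxic and brighter than fresh 1 μg, in two batches. Without that result, she should use fresh 1 μg.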